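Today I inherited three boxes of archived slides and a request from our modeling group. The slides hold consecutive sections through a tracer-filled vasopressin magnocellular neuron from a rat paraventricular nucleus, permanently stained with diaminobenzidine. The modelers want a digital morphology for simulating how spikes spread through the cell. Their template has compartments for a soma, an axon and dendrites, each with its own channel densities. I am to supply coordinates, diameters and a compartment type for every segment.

The type column worries me most. These neurons may have two to four axon-like processes, and if I stop at one to suit the template, the others will be simulated with dendritic channels.

So I'll leave that column blank until I have followed every process from the soma and proximal dendrites as far as it goes. I'll check each attachment at 100× to avoid importing a neighbor's fiber.

Whatever arches past the fornix toward the median eminence gets coded as main axon, even if there are two, and its offshoots as collaterals. Independent fibers that go far without tapering, or break into many thin beaded strings, get another code. Short beaded dendritic appendages stay undecided.

I mustn't mistake a disappearance at the internal capsule, fornix or stria medullaris for a terminal. I'll scan downstream and flag any bridge as inferred.

I'll send minimum counts per class and two files, with and without the undecided pieces. This anatomy rests on little evidence, and my slides cannot confirm initial segments, so the modelers shouldn't assume that every origin initiates spikes.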